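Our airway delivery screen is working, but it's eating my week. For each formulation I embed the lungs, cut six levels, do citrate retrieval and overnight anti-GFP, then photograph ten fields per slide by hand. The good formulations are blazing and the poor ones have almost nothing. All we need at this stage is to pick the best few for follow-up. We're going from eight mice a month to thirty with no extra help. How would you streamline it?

I'd rank the formulations by GFP in lung homogenate on a plate reader, and keep histology for the winners. Differences that large don't need sections, and thirty samples take about a day.

At harvest, perfuse with PBS, since blood absorbs the signal. Tie off and snap-freeze the right lung, then inflate the left with formalin, fix overnight and store in 70% ethanol. Bead-homogenise the whole right lung to average out patchy delivery, using about 10 µl per mg of cold, mild lysis buffer with protease inhibitors. Spin at 12,000 g for 10 minutes and read duplicates in a black plate at about 485/520 nm. Subtract untreated lung background and normalise to total protein. Include a reference formulation in each batch and, ideally, three mice per formulation.

First try a known good, poor and untreated lung, because antibody staining can make modest expression look blazing. If native fluorescence is too weak, run a GFP ELISA on the same lysates.

If you have an IVIS or fluorescence stereomicroscope, imaging fresh lungs at fixed exposure is quicker still, though it favours surface signal. Luciferase is more sensitive if changing cargo is easy.

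Homogenates can't distinguish airway from alveolar delivery, so check the stored lobes from your best few before committing. One or two levels on a slide scanner should do. You may also be able to skip retrieval and antibody, since abundant TagGFP2 can stay fluorescent in paraffin lung sections. Just dewax, rehydrate, mount in aqueous DAPI medium and image. Survival varies between GFP variants and labs, so first compare a known good block with an immunostained adjacent section and untreated lung. Keep staining if the signal is weak or dim cells matter.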